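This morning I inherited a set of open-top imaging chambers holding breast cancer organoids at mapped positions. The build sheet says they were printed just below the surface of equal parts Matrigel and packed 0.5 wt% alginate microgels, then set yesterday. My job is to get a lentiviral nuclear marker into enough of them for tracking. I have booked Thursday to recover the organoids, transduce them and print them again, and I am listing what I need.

The microgels on that build sheet change my plan. Recovery would make sense for pure Matrigel, which almost completely blocks transduction once set. This 1:1 composite lets most organoids be labeled in place, despite the Matrigel in its gaps and the small pores quoted for bulk alginate. I will therefore add vector to the overlying medium and keep the map intact. Few vectors have been tried this way, so I will settle dose and exposure in spare chambers, keep one vector-free, and count positive organoids and their labeled cells after a few days.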